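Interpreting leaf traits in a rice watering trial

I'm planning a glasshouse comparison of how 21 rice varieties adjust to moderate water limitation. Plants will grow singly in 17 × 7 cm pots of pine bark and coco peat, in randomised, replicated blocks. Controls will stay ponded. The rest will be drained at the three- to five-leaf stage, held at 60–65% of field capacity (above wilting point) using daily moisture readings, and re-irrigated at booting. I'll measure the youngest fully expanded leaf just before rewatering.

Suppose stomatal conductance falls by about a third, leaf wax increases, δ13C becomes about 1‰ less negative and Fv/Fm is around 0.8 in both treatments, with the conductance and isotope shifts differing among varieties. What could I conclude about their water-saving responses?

Conductance tells you how readily the leaf loses vapour on the day, while δ13C reflects the ratio of internal to external CO2 when its carbon was fixed. Your sampled leaf will have formed well after drainage, so little pretreatment carbon should dilute that signal. With no stomatal adjustment, you would expect similar conductance and δ13C in both treatments.

Could injury give the same pattern? Small pots can dry appreciably between daily checks, and damaged leaves also have low conductance. However, your target is above wilting point, two-thirds of conductance remains, and Fv/Fm of 0.8 argues against lasting photosystem II damage. Fv/Fm is insensitive to milder impairment, but if lost photosynthetic capacity were dominant, internal CO2 would tend to rise and δ13C would become more negative. Your shift goes the other way, so injury is an unlikely explanation.

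Drainage could also alter nitrogen supply, and greater photosynthetic capacity can make δ13C less negative without any water saving. Here, though, the measured closure is ample to explain the shift. Roughly, 1‰ corresponds to 15–20 ppm less internal CO2, or a 15% gain in assimilation per unit conductance. That fits conductance falling by a third while assimilation falls by around a fifth to a quarter, with no extra capacity needed.

You could reasonably conclude that the plants acclimated to moderate water limitation by restricting stomatal water loss and raising intrinsic water-use efficiency, without evident photosystem damage. A variety-by-treatment interaction would show that varieties differ in the strength of that response, most convincingly where their conductance and isotope shifts agree. The extra wax is consistent with acclimation, although its amount alone does not establish lower cuticular water loss. These are leaf-level responses relative to ponded plants, so identifying which varieties produce the most grain per litre would also require yield and total water use.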